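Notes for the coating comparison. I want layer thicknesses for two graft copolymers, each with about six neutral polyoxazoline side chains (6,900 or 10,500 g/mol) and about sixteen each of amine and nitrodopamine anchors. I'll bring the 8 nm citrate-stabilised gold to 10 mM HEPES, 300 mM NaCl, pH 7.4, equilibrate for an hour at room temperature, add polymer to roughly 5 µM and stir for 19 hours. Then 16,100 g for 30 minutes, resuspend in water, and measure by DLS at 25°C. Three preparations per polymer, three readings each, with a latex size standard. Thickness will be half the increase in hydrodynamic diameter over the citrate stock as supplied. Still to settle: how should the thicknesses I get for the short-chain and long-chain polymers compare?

As written, the two thicknesses won't be meaningfully comparable. Both will probably be far too large and variable, and either polymer could come out higher.

Could something other than the coating change the size? Core etching or growth is unlikely under these mild conditions, but aggregation is close to certain. Citrate gold is stabilised by charge and typically aggregates at some tens of millimolar NaCl. Mine would spend an hour in 300 mM with no polymer, turning purple or blue and possibly settling. Polymer added afterwards will coat the clusters without reliably separating them. The spin favours clusters over single 8 nm particles, and DLS weights them heavily, so subtracting the stock diameter would count aggregation as coating. Replicates and the latex standard cannot correct that.

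I'll add polymer at low ionic strength, let it bind, and only then raise the salt, checking that the plasmon peak stays near 520 nm. With singly coated particles, the 10,500 g/mol chains should give the thicker layer, by roughly 30–50% at similar grafting density.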